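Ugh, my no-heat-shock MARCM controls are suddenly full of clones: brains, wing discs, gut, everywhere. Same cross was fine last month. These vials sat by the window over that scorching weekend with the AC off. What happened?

The hot weekend almost certainly heat-shocked them. A vial by a sunny window can easily reach the mid-30s Celsius, enough to induce hs-FLP throughout the animal, which explains clones in every tissue.

Discard that batch, including any experimental vials beside it, since you no longer know when their clones were induced. Set up fresh crosses in an incubator at 25°C, or 18 to 22°C for less background. Use parents from stocks that escaped the heat if you can, and dissect about ten unshocked larvae. They should be back to last month's level, with at most the odd clone from leaky FLP.

If they're still full of label, check the incubator with a min/max thermometer and look at the pattern. Discrete clones point to FLP activity, whereas the whole GAL4 pattern lighting up suggests lost tub-GAL80, in which case go to a backup stock.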